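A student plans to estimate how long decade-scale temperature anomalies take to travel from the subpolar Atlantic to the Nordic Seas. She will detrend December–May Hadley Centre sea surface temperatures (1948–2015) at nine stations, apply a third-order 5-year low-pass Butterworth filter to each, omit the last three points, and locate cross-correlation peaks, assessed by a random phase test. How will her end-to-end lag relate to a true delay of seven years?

If anomalies take seven years to travel the route, the correlation between the end stations should peak with the Nordic Seas lagging by about seven years.

Smoothing could seem a threat because it makes neighbouring years interdependent. Her roughly 65 annual values will contain perhaps 25 independent ones at most, so chance correlations will be larger. However, the random phase test builds surrogates with the same spectrum, and hence the same autocorrelation, as the filtered series, which raises the significance threshold accordingly. To bias the lag, the filter would have to shift one station relative to another. Run forwards and backwards, a Butterworth filter causes no shift, and run once, it delays both series equally. A five-year cutoff also passes decade-scale variations almost intact. The peak will be broad, and the record holds only a handful of cycles, which limits precision without favouring a longer or shorter delay.

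Her end-to-end lag should therefore be close to the true seven years, give or take roughly a year or two.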